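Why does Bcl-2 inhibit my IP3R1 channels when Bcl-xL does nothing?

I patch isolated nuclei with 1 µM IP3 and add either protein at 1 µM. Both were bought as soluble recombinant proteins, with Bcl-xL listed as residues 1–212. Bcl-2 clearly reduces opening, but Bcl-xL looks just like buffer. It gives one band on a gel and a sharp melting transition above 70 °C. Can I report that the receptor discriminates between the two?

Not yet, because your Bcl-xL stops before its membrane anchor. Purified Bcl-2 tolerates that deletion in patches, but Bcl-xL apparently does not. Your melting curve offers no reassurance, as the shortened protein can be more stable than the active, complete one.

Get residues 1–233 and check the intact mass. Even a full-length plasmid can yield clipped protein in E. coli, with its N-terminal tag present and a normal-looking band.

Next, test 8–500 nM on dye-loaded liposomes with 100 nM Bax and 20 nM Bim. Good material should cut release by about half at a few tens of nanomolar, relative to wells without Bcl-xL.

Then patch 0.1, 0.3 and 1 µM beside buffer and both purchased proteins. Keep IP3 submaximal, and try 100 nM too, since sensitization remains a possibility. For specificity, add full-length K87D that retains liposome activity, expecting roughly baseline opening.

Support for the anchor requirement is still slim, so let this comparison decide. If the complete protein inhibits, your apparent selectivity came from the construct.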